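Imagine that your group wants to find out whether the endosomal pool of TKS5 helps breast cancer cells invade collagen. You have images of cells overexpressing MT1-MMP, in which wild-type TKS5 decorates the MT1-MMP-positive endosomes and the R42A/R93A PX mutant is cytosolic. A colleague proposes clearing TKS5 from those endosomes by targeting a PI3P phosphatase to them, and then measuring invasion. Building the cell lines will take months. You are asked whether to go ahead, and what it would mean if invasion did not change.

First split that mutant into R42A and R93A, and test each for association with MT1-MMP as well as for lipid binding. The whole project assumes that taking away the lipid takes away TKS5, and your images cannot tell you that.

Here is why. Although the pair is known as a lipid-binding mutation, the two arginines have different jobs. Change arginine 42 and phosphoinositide binding becomes undetectable, yet the protein still associates with MT1-MMP and mostly stays on endosomes. Change arginine 93 and most lipid binding survives, but association and recruitment both go. So your phosphatase would probably leave most of the TKS5 in place. If invasion were unchanged, you would dismiss a pool that you had never removed.

Before you build anything, then, run lipid strips and co-immunoprecipitations on both single mutants, as full-length proteins and as isolated PX domains. A mutant that keeps one activity is unlikely to be grossly misfolded. Next, segment the endosomes and measure TKS5 intensity inside them, matching expression of both TKS5 and MT1-MMP. Simply counting cells with spots would hide a partial loss.

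Then film wild-type TKS5 while you add 6 µM SAR405, which depletes endosomal PI3P within 15 minutes. This previews your phosphatase experiment in an afternoon. TKS5 at invadopodia relies on another lipid and should stay. Finally, compare full-length and tailless MT1-MMP in cells lacking their own, since the endogenous protein can conceal the need for the tail.

If these tests agree that lipid contributes little, drop the phosphatase plan. Replacing endogenous TKS5 with R93A is a better starting point, provided you check what it does at invadopodia. Do run the tests in your own cells, because our knowledge comes mainly from cancer lines overexpressing MT1-MMP. Lipid could count for more at native levels, strips can miss weak bilayer binding, and the association may be indirect.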